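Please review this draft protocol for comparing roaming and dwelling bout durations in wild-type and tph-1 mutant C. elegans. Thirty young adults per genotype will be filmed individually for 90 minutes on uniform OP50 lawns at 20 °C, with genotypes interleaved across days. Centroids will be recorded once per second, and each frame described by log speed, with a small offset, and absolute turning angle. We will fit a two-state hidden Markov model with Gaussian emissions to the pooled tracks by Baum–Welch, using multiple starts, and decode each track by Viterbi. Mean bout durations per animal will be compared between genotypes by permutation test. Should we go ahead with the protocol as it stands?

The comparison depends on whether the decoded states correspond to roaming and dwelling, which typically last from tens of seconds to many minutes. Several possible objections can be set aside first. Interleaving protects against day effects, multiple starts address poor local optima, and permuting animals avoids treating correlated bouts as replicates. Pooling gives both genotypes a common state definition. Ninety minutes will truncate some long bouts, but should capture enough transitions for a useful comparison.

The harder issue is the timescale of the observations. The model assumes that successive frames are independent given the state. A dwelling worm, however, alternates pauses with short forward and backward movements lasting several seconds, while a roaming worm occasionally slows or reverses. At one frame per second, these events produce runs of correlated values. Taking logarithms also spreads out the lowest speeds, and the turning angle of a nearly stationary centroid is largely tracking noise. Pauses therefore form a distinctive cluster of low speeds and large angles, and Baum–Welch may well achieve its best likelihood by separating moving from paused frames.

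Viterbi decoding would not reliably repair this. It penalises switching according to transition probabilities learned from the same data, and a few strongly atypical frames can outweigh that penalty. A single dwelling period could thus become dozens of short bouts. Nor need the error cancel between genotypes, since loss of serotonin can alter speed and reversals within a state. The permutation test could then detect a real difference in brief movements that would be misreported as a difference in bout duration.

As written, the protocol carries a substantial risk of measuring the wrong behaviour, so the analysis should change before it is adopted. Filming can proceed as planned, but speed and turning should be averaged over windows of about ten seconds before fitting. The decoded bouts should then be checked against a few tracks from each genotype, annotated blind, before durations are compared.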